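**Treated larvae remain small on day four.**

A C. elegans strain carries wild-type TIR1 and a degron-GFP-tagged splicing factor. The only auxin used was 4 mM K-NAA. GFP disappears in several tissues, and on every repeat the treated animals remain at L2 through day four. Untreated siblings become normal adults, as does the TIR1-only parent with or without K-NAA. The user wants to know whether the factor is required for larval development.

**Diagnosis:** The choice of auxin becomes a concern when animals develop normally or show only a weak defect. IAA and K-NAA can give different phenotypes despite similar GFP loss, so those outcomes call for testing each at 4 mM with its own control. Here the larvae reproducibly arrest, which leaves no negative result to question.

The existing controls address the ordinary alternatives. Healthy untreated siblings show that the tagged strain can develop. Normal growth of the treated parent shows that K-NAA toxicity does not explain the block. Persistence at L2 through day four distinguishes arrest from a modest delay.

**Action:** Conclude that the splicing factor is required for larval development. There is no need to add IAA plates for this question, since even normal growth on IAA would not overturn the finding.

**Reporting:** Calculate percent arrest as 100 times the number arrested divided by the number scored, using at least 100 synchronized animals per condition. Present the controls alongside it, and describe L2 as the stage reached on 4 mM K-NAA.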